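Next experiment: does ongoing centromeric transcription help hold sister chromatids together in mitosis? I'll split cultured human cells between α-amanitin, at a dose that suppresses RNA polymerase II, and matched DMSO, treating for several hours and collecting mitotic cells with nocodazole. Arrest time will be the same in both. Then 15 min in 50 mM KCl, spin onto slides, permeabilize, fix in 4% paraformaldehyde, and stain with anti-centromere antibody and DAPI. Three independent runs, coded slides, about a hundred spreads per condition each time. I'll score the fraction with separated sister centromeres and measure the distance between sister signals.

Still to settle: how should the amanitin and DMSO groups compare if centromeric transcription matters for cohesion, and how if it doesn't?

Cohesion is established in S phase. In mitosis most cohesin leaves the arms, while Sgo1 and PP2A protect the centromeric pool. Nocodazole removes spindle pulling, so separation in these spreads reflects how well that pool holds.

Amanitin blocks polymerase II everywhere, so could it simply deplete cohesin or its protectors? That would require their messages and then the proteins to run down within several hours. Cells reaching mitosis in this window were already in late S or G2, with cohesion largely established. Cohesin is long-lived, its regulators have been accumulating ahead of mitosis, and translation continues from existing mRNA. Substantial depletion is unlikely on this timescale.

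If centromeric transcription matters, amanitin should give a higher fraction of spreads with separated sister centromeres and a greater distance between sister signals than DMSO, consistently across the three runs. If it doesn't, both groups should show the same low background of separation and overlapping distances, with sisters paired at the primary constriction. Equal arrest times make that a fair comparison.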